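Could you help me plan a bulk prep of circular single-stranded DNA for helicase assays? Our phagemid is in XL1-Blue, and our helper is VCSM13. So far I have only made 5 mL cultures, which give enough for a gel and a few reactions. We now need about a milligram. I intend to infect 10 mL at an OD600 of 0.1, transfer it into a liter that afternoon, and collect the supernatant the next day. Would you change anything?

I would run a pilot before committing that liter. Your schedule assumes that daughter cells will keep producing. For DH12S with M13KO7, yield instead follows the initial count of infected cells, so early infection gives severalfold less and dilution can leave none. Other labs have had varying outcomes, and phage display strains are routinely diluted successfully, so your pair needs its own test.

1. Infect duplicate small cultures at OD600 0.1 and 0.6. Hold the helper ratio constant with pfu = 4 × OD600 × 8 × 10⁸ × mL. Once almost every cell is infected, more is wasted.
2. Leave them stationary for 30 minutes, then shake for 90.
3. Dilute part of each a hundredfold, keeping an equal volume undiluted. Grow everything overnight with kanamycin.
4. Collect particles from 1 mL of each, treat them with SDS and proteinase K, and compare phagemid bands on 0.7% agarose.

If the early, diluted culture matches the best lane, keep your plan. If the dense, undiluted one wins, grow five 200 mL cultures in 2 L baffled flasks and infect each directly at 0.6.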